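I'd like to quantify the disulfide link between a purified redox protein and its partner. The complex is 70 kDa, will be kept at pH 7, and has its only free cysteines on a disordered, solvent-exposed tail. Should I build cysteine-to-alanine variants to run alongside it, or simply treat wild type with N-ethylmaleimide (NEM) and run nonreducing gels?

Free thiols and a disulfide in one sample could keep reacting during work-up, and any such unfinished chemistry can erase what you meant to count. Drugs caught on untreated air filters dwindle during collection, for instance, probably by reacting on the surface.

For that to happen after blocking, a thiol must evade the blocker. The resolving cysteine of protein disulfide isomerase apparently does so by being buried, then breaks the neighbouring bond on unfolding, which is why its low gel values need checking against a mutant. All your free cysteines are out in solvent, where NEM can cap them before denaturation.

Take the simpler route. Add 20 mM NEM for 10 minutes at room temperature, then heat in nonreducing SDS buffer at 95°C for 5 minutes. Run an equally loaded reduced sample, and calculate linkage as 1 − (nonreduced monomer ÷ reduced monomer).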